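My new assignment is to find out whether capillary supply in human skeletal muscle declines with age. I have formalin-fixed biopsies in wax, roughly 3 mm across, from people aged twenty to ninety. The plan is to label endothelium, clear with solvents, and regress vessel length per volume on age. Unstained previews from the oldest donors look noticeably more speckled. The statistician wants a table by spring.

What catches my eye is that the speckling tracks age, my predictor. It is probably lipofuscin, and if the software traces it as vessel, a real decline could be masked. Peroxide alone may leave it bright. The familiar copper dip after staining would create another error, because in cleared tissue it also dims the label, and faint capillaries could vanish from my totals.

I will therefore treat before labeling, handling all ages alike. Bleached, rinsed biopsies will spend three hours under foil in 10 mM copper sulfate with 50 mM ammonium acetate at pH 5. PBS washes come next, two lasting an hour and one lasting the night. The speckles should stay suppressed until imaging, weeks later.

I cannot assume success, since experience differs among labs and the ordering evidence is only descriptive. I will split spare young and old biopsies, omit copper from half, and include no-primary pieces. With the microscope settings locked, I need lower background and steady background-subtracted vessel intensity, outside and in the middle, before I fit any regression.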